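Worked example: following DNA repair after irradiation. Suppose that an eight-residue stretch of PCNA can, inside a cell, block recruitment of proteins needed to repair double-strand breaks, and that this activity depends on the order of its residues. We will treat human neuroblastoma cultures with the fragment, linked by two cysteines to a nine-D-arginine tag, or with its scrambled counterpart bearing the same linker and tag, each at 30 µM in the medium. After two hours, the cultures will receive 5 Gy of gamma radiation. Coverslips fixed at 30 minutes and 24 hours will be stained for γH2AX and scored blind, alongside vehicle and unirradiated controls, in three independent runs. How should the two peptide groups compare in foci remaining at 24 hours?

Cells given the native fragment should retain more γH2AX foci at 24 hours than cells given the scrambled version. A dose of 5 Gy makes very roughly 100–200 double-strand breaks per cell, so all irradiated groups should be heavily and similarly stained at 30 minutes, probably with foci too crowded to count accurately. Cells with working repair then clear most of these over a day. Where recruitment of repair proteins is blocked, more breaks stay open and their foci persist.

What could undo this is a failure to deliver enough peptide for long enough. The nine-arginine tag is an effective way into cultured cells, however, and 30 µM for two hours is a generous exposure. Some peptide will remain in endosomes, and the fragment itself can be degraded, but the tag resists proteolysis and the medium provides a continuing supply. These losses are more likely to limit the size of the effect than to abolish it.

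The tag might also stress cells and raise γH2AX by itself. To create a false difference, though, it would have to act more strongly in one peptide group, and both have the same tag, linker, composition, charge and concentration. Any such effect should be largely shared, and would show up when the scrambled group is compared with vehicle. The unirradiated controls give the background to subtract, including foci associated with replication.

The expectation therefore holds. Scrambled-peptide cultures should fall most of the way back towards baseline, much like vehicle, while native-fragment cultures should show more residual foci per nucleus and a larger fraction of focus-positive cells. The size of the gap depends on how much repair needs the blocked proteins, but similar early staining followed by slower clearance is the pattern expected from sequence-dependent inhibition of repair.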